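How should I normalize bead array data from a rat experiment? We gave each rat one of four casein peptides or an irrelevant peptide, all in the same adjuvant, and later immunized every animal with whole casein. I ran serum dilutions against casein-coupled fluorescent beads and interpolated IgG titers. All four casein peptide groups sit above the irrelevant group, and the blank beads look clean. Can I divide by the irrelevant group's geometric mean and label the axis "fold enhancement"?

That label would claim more than you know. Your four ratios share one denominator, so a drop in that group would make every candidate look effective. Priming with an irrelevant peptide can cut the later antibody response to around a third, even if it resembles nothing in the antigen and seems immunologically silent after priming. Blank beads cannot reveal this, because the change occurs in the animal.

Run the experiment again with a concurrent group that gets peptide-free adjuvant followed by the same casein schedule. Take mean log10 titers for each candidate (T), the irrelevant peptide (C) and adjuvant alone (A). Your present gap splits as T − C = (T − A) + (A − C). Fit an ANOVA, obtain Tukey intervals, and plot 10^(T − A). A candidate earns the word "enhancement" only by exceeding both A and C.

The evidence for such suppression is narrow and comes from mice, so let A − C show whether it affects your rats. For now, label the axis "titer relative to irrelevant peptide."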